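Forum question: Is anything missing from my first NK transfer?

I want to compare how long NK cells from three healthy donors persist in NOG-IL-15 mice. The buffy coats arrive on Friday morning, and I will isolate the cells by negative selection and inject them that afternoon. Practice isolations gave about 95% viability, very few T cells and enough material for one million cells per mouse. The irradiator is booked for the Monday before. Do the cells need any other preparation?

Best answer: No, you can go ahead as planned.

Extra preparation matters when NK cells have spent about two weeks expanding on feeders with cytokines such as IL-15 and IL-21. Those cells are highly activated and can cause weight loss within 24–48 hours in irradiated IL-15 transgenic mice, severely with some donors. They are therefore washed and cultured without cytokines for their last two to four days.

Your cells go from buffy coat to mouse on the same day, so they have no culture-induced activation to lose. Holding them without cytokines would only cost you cells. Follow the usual procedure.

1. Irradiate on Monday, starting with 0.9 Gy, because NOG-IL-15 mice tolerate 1.5 Gy poorly. Your four-day gap is workable, although it is not a proven optimum.
2. Isolate the cells on Friday and record viability and CD56⁺CD3⁻ purity for each donor. Keep T-cell contamination low, since it can cause graft-versus-host disease weeks later.
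3. Wash the cells, resuspend them in sterile PBS and inject them intravenously without delay. Give every recipient the same number of live cells, and keep handling times similar so that they do not distort your donor comparison. The host's human IL-15 will support the cells from then on.
4. Include irradiated mice given PBS alone. They show the effect of irradiation on weight and provide a negative control for staining.
5. Weigh all animals before injection and daily afterward, and apply your approved humane endpoints.
6. Sample blood at matched times, including about three weeks after transfer. Count human CD45⁺CD56⁺ cells per microliter with counting beads, and include CD3 in the panel to catch T-cell outgrowth.

Revisit the preparation if you later switch to feeder expansion to obtain larger doses.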